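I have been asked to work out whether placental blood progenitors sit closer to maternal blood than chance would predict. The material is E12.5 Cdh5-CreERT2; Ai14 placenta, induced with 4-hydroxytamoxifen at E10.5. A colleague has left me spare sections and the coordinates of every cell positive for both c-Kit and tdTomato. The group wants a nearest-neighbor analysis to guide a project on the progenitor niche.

These coordinates come from any c-Kit-positive cell that recombined Ai14 or descended from one that did. That includes roughly 70% of hematopoietic progenitors, but also sinusoidal trophoblast giant cells, which express c-Kit strongly and are labeled by this driver. Since giant cells sit in maternal blood spaces, they could create the very proximity I am testing.

I need to rebuild the list before measuring anything. On the spare sections, I will accept a progenitor only if it has c-Kit, nuclear RUNX and a position inside a fetal vessel, whatever its tdTomato status.

Red outlines cannot identify those vessels, because syncytiotrophoblast layer I is labeled as well as endothelium. I will use CD34 for vessels and map the barrier on neighboring sections with MCT1 and MCT4. By confocal, I expect red, MCT1-positive layer I toward maternal blood, then unlabeled, MCT4-positive layer II, then red endothelium. Evidence for that pattern is limited, so I will confirm it here.

Only then will I compare progenitor distances with those of random positions within fetal vessels.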